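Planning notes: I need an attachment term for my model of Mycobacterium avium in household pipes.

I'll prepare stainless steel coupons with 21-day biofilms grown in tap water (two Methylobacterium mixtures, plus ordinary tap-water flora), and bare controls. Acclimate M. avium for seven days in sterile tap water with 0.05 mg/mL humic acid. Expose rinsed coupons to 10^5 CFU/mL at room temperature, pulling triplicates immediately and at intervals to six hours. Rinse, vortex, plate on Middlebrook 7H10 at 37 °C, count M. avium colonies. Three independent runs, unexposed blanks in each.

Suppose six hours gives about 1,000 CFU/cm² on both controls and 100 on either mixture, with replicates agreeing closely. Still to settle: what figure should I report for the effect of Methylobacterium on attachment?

After seven days in tap water, an M. avium cell is adjusted to scarce nutrients and is barely dividing. Transfer to a coupon at room temperature brings little shock. It meets the surface, sticks or drifts away, and waits at most six hours before being rinsed, released and plated on a medium that suits it.

During that wait, neighbouring Methylobacterium might kill it or leave it unculturable, which would look like failure to attach. To explain the result, however, both mixtures would have to disable 90% of attached cells within hours, including recent arrivals. The cell has a waxy envelope that withstands disinfectants and prolonged starvation, while its neighbours are rinsed, poorly fed organisms whose secretions can diffuse into the water. Killing on that scale is unlikely. Nor could the cell multiply tenfold on the controls in that time. The colonies should therefore reflect the cells that attached and stayed.

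The figure to report is a roughly tenfold reduction in six-hour attachment, equivalent to 90% or one log10, from 1,000 to 100 CFU/cm². In the model, Methylobacterium-coated steel takes an attachment multiplier of about 0.1 relative to bare steel or ordinary biofilm, under the exposure conditions tested.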